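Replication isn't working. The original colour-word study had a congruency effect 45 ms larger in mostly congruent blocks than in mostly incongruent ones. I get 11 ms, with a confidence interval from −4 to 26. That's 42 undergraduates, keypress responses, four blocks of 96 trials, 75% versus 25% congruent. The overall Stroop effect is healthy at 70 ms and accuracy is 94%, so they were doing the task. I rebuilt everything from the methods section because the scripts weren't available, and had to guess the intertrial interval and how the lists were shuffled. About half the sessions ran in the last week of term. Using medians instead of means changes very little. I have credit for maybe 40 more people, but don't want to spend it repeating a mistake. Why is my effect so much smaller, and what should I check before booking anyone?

My best bet is that the true effect is smaller than the published 45 ms, since original estimates often run high. Your interval allows anything up to 26 ms. Still, check these in order before booking anyone:

- Count trial types in your actual logs. Each block should split 72 to 24, with the right label. If the original paired each word with one incongruent colour and you used several, you weakened the word-response learning that boosts this effect.
- Check the original response mode. Spoken responses usually give more interference, leaving more to modulate, so match it.
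- Split by block order and block half. Learning carries over, especially when mostly incongruent blocks come first. If the effect grows within blocks, use longer ones and counterbalance order.
- Ask the authors for their intertrial interval and shuffling rules, because long gaps or banning repetitions can reduce trial-to-trial contributions. Responses can be faster when a word needs the same response as at its last appearance, even several trials back, and these matches favour congruent trials in mostly congruent blocks. Their contribution varies, so check your logs for that speedup and compare match rates by condition under both shuffling rules.

End-of-term testing is an unlikely culprit given your accuracy and Stroop effect.

If you find a real mismatch, fix it and preregister a fresh sample. Your interval implies a standard deviation near 48 ms, so 40 people gives about 90% power for 25 ms, but only 30% for 11 ms. If everything matches, another 40 would narrow the pooled interval to about ±11 ms. Report that as a replication estimate, disclosing the two stages.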